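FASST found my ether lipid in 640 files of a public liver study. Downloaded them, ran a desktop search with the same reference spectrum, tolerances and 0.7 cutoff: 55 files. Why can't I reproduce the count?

Most likely the two cosines aren't the same calculation, and 55 is nearer the defensible count. FASST searches simplified, indexed spectra, which probably hides peaks that would contradict a match, so its hits are only candidates. Lipid spectra dominated by a few shared fragments can lose most of their hits on rescoring.

Take ten FASST-only hits and a few shared ones, open the exact scans locally, and check these in order:

1. If the scan is there but scores lower, scoring differs. Look for strong unmatched peaks, then recalculate with and without them, square-root scaling and precursor removal to see what recovers the listed score.

2. If its precursor is outside your tolerance, check whether analog search was on, and filter by mass difference.

3. If the desktop program never scored it, relax intensity, feature-picking and minimum matched peak filters, and turn off scan merging.

Also confirm that 640 counts unique files, since results are listed per scan and files can be deposited twice.

Whatever you find, rescore all candidate scans in matchms using unfiltered peak lists, starting with cosine above 0.7 and at least three matched ions, and report that count with its settings. Noisy or mixed scans can fail even when the lipid is present. Even the 55 need diagnostic fragments and consistent retention times, because a headgroup match alone doesn't establish an ether lipid.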